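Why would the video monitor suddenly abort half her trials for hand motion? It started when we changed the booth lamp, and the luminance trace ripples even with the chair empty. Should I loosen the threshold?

The new lamp is almost certainly flickering, so leave the threshold alone. Many LED and fluorescent lamps pulse at 100 or 120 Hz, which the camera samples as a slower ripple and the detector counts as motion. Loosening the threshold would let real hand movements through.

Record the empty chair for a minute with the new lamp, then with the old lamp or a flashlight at full power. If the ripple disappears, put the old type back or fit a flicker-free LED on a regulated DC supply. Avoid PWM dimming, which adds its own flicker.

If the lamp has to stay, run it at full brightness and set the exposure to a multiple of 10 ms for 50 Hz mains, or 8.33 ms for 60 Hz. If the ripple survives under steady light, automatic exposure or gain is probably hunting at the new brightness, so lock both, along with white balance. With an infrared-sensitive camera, an infrared illuminator and a filter that blocks visible light will make you largely independent of booth lighting.

Before her next session, confirm that the empty chair triggers nothing and a small deliberate hand movement still does. Flag the sessions since the lamp change, and start her on a few easy trials, since she has been getting aborts while holding still.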